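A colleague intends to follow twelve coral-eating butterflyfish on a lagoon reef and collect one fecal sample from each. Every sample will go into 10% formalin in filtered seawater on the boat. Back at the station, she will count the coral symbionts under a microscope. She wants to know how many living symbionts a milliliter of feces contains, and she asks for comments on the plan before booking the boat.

Most people would first count every symbiont, assuming that preservation rules out a viability stain. That throws away usable information. After 10% formalin, trypan blue colors previously dead symbionts blue, while those fixed alive keep their golden-brown color.

She should homogenize and filter each sample, then apply 0.16% trypan blue for five minutes, including healthy and heat-killed controls with the same fixation and storage. Multiplying the brown-cell concentration by the combined fixative and stain dilution estimates live density at fixation. Only unfixed feces can demonstrate growth. I recommend keeping her collection plan and adding the stain.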